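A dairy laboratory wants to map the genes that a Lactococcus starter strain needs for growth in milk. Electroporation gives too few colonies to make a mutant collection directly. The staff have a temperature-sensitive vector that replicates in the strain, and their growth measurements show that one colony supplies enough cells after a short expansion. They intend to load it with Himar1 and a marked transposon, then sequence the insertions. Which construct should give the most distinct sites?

Try hyperactive C9 (Q131R plus E137K) first, and confirm that the strain carries it throughout that short expansion.

The reason follows from how mutants accumulate. Suppose a founder would ordinarily yield N cells after g generations. Background transposase removes a fraction p per generation by destroying donors or interrupting essential genes, leaving N(1 − p)^g. If a fraction f then acquires an insertion, the expected mutant count is

M = fN(1 − p)^g.

Choosing by activity alone considers f and ignores the exponent. When p and g are both small, however, most cells remain and the stronger enzyme wins. Adding a riboswitch could then lower f for little benefit.

Success with C9 in other hosts does not establish p in this starter. Passage it under selection alongside empty vector for at least the production period. If transformants are absent or fade, change to E137K alone with both promoter and riboswitch control, which is also the starting design for Chlamydia. Judge the resulting library by unique transposon-chromosome junctions, using an uninduced sample for comparison.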